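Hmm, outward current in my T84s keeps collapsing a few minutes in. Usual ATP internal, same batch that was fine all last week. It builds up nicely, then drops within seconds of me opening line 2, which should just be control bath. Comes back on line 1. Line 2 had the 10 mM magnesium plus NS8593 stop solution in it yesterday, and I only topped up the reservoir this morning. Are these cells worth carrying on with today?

Yes, carry on, because the cells sound fine. Line 2 almost certainly still contains yesterday's stop solution. Topping up only diluted what was in the reservoir, and the tubing may hold it at nearly full strength. A drop within seconds that reverses on line 1 fits magnesium and NS8593 block, whereas rundown wouldn't follow the valve.

1. Empty reservoir 2 completely, and rinse or replace it. Flush the line, valve and manifold with about 50 ml of distilled water, sending it to waste with your cells out of the chamber.
2. Replace the tubing if you can. Magnesium rinses out easily, but NS8593 is lipophilic and can linger in plastic, particularly silicone. Otherwise, flush with 70% ethanol if your valves tolerate it, followed by plenty of water.
3. Fill lines 1 and 2 from the same bottle of bath, prime them, clear any bubbles and match the flow rates. Rinse the chamber and take a fresh coverslip.
4. Let the current plateau on your next cell, then switch between the two lines a couple of times, giving each about a minute. If it holds steady, you're ready to go.

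If it still drops, put the same bath through a spare, clean line. A steady current there means line 2 is still contaminated, so leave it closed and use the spare today. If the drop happens with the spare too, look for a switching artefact, such as a change in flow or bath level, and check that the stop solution line isn't seeping into the manifold.

Flag today's recordings and exclude everything after line 2 was first opened on each coverslip, since NS8593 may wash out incompletely. The initial build-up on previously unexposed coverslips should still be usable. From now on, keep a labelled line just for the stop solution and flush everything with water at the end of the day.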